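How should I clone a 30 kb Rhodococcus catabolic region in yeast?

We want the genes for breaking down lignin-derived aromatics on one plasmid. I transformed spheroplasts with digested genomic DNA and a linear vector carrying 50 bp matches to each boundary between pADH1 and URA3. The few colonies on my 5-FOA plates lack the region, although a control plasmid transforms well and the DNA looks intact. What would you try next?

Your hooks may recombine too poorly, and that slot holds only about 130 bp. Rebuild with 1 kb boundary arms, in genomic orientation, surrounding the cassette: left arm, pADH1, unique cut site, URA3, right arm. Linearize at that site and keep using 5-FOA, because long arms alone mostly give empty vector. Reclosure then restores URA3 and kills the cell, whereas capture removes the cassette. The arms work despite being away from the tips. Evidence is limited and comes from Streptomyces, so verify your colonies by PCR at both ends and the middle.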